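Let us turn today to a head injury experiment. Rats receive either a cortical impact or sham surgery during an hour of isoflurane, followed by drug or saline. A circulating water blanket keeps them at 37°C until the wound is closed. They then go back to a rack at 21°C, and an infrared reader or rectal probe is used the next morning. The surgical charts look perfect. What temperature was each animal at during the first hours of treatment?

Probably well below what the chart says. The blanket was covering for dilated skin vessels and reduced heat production. Isoflurane leaves quickly, but temperature control comes back more slowly. So picture even your saline shams sliding to around 34.5°C about three quarters of an hour after waking, then climbing back over several hours. By morning there is nothing to see.

Might injury fever cancel that? You cannot assume so. Even after filament stroke, where people expect fever, warmed hypertensive rats may run only 37–38°C. These rough figures may shift with strain and injury, so measure your own.

Implant loggers in pilot sham and injured rats, sample every five minutes, and note the air temperature at the rack. Then give each cage a 37°C mat under half its floor for about six hours. Follow the traces for a full day, extending the heat if necessary. Compare each animal's minimum, its timing and the time below 36°C. And remember that two identical curves can both be hypothermic, which matters because cooling can protect brain tissue.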